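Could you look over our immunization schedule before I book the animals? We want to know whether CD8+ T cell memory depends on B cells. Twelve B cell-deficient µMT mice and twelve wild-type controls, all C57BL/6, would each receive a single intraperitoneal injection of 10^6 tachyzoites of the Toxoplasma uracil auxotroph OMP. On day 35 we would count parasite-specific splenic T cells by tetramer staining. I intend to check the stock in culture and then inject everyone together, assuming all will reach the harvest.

Your schedule is sound. This dose of OMP does kill certain immunodeficient mice even though the parasite remains uracil-dependent. It multiplies in Rag1−/− mice and kills them in two to three weeks, and it is also lethal in animals lacking αβ T cells, STAT1 or IL-10. Your mutants lack B cells and retain their T cells, and B cell-deficient C57BL/6 mice tolerate exactly this strain, dose and route. You need neither a preliminary survival group nor an earlier harvest.

1. Wash a sample of the stock to remove carried-over supplement. Put it on fibroblasts for three days with and without 300 µM uracil. Use the stock if it grows only with uracil, and replace it if it grows in both, since that indicates reversion or wild-type contamination.

2. Match the two groups for age and sex, and record starting weights.

3. Harvest, wash and count the tachyzoites. Give each mouse 10^6 intraperitoneally from the same suspension, alternating between genotypes so that neither gets consistently older parasites.

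4. Follow the routine health checks and humane endpoints in your approved protocol. There is no need to add mice to cover deaths from the inoculum.

5. On day 35, collect the spleens and process both genotypes in the same session. Count the cells, then stain with the tetramer, a viability dye and your T cell and memory markers.

6. Report tetramer-positive cells both as a fraction of CD8+ T cells and as a number per spleen. Spleens without B cells are smaller and differently composed, so a percentage of all splenocytes would mislead you.

Book all twenty-four mice, inject them together once the stock passes its culture check, and keep the day 35 harvest.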